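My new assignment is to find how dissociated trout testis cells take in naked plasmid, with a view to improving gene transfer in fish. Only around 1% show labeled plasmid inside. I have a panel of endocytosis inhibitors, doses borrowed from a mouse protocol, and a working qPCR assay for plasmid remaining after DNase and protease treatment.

Those doses need checking, since a drug tolerated by one cell type can perforate another. With my tiny baseline, leakage into ordinary cells could raise qPCR tenfold or more despite digestion. Roughly, treated/control equals the proportion of uptake remaining plus kd/f, where f is 0.01. I will estimate d, the newly leaky fraction, with impermeant dye during plasmid exposure, and k from probe brightness in leaky versus competent cells. I will keep only doses where kd/f is far below my expected decrease. That estimate is unvalidated, so I will also count labeled cells and suspect damage if their share grows.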